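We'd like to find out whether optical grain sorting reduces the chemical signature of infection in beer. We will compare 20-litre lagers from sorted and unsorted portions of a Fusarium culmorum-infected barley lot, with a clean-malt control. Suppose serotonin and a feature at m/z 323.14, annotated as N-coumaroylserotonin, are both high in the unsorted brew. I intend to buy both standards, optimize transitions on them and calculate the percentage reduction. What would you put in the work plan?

Put the identity of the 323.14 peak first, because a reduction means nothing if the assay cannot see the compound. In small-scale lager from heavily inoculated barley, serotonin matches its standard, but this feature is not N-coumaroylserotonin, despite the shared formula and similar spectrum. It has a different retention time, and its acyl ion is m/z 131.05 against the standard's 147.04. With 323.1 → 147.04 you could miss it in sorted and unsorted brews alike.

Acquire MS/MS of 323.14 from the unsorted beer extract. Spike a second portion with authentic N-coumaroylserotonin and repeat. Compare retention and the acyl ion directly, since an overall match score can hide the difference. Agreement in retention and diagnostic fragments lets you proceed with the standard.

If the native peak stands apart from the spike and gives 131.05, call it a putative oxygenated cinnamoyl-serotonin derivative. The first transition to try is then 323.1 → 131.05, whose sensitivity and selectivity still need demonstrating. Test it on the unsorted and clean-malt beers, and move on to the sorting comparison once it measures that peak cleanly.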